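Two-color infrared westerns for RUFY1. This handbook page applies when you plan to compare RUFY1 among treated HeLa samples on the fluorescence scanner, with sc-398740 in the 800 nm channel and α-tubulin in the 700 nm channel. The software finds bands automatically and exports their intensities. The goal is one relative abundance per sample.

1. Deselect the 70 kD band. Although it matches short RUFY1 in size, this antibody's lower band in HeLa is non-specific and persists through knockdown. Fluorescent detection does not change what the primary binds.
2. Fit the box to the 80 kD band, which is the long isoform. Including constant background from below flattens fold changes.
3. Divide by α-tubulin to correct for loading, then by the untreated value to obtain relative abundance.
4. Because the short isoform goes unmeasured, export the result as "long-isoform RUFY1."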